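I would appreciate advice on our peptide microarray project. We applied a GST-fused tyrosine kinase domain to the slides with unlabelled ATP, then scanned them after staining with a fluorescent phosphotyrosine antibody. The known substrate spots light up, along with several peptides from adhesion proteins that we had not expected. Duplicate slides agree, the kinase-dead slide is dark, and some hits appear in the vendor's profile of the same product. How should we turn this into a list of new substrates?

First find out which spots remain when the enzyme has no GST. A fusion preparation can accept substrates that the kinase alone does not, and a scanner records that phosphate as faithfully as any other. Your known spots can look normal throughout. The dead enzyme gives a dark slide under either explanation, and the vendor used the same fusion.

Start with one tube of enzyme. Digest half to release GST, then remove the tag and protease. Take the remainder through a mock digestion. Use a stained gel to confirm complete cutting and an intact kinase domain. Also obtain the same domain with a small tag, ideally including one from a different expression host. If your construct has no cleavage site, this swap becomes your main test.

Next, run dilutions to find where fluorescence rises in proportion to enzyme. Apply each form to slides from one lot, with the same molarity, ATP concentration, incubation and scanner gain. Every slide must carry both the new and the known peptides. Subtract local background, and divide each hit's intensity by that of a known substrate on its own slide. This keeps a generally weaker enzyme from looking more selective.

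Judge each hit separately. If its ratio is similar across forms and it stays dark with dead kinase, list it as directly phosphorylated in vitro and give its relative signal. If it vanishes while the known spots persist, mark it as dependent on the tagged preparation. If the whole slide fades, suspect enzyme damage and repeat.

Test the survivors as folded proteins or native complexes. Where another kinase is known to target the site, titrate the two in parallel.

Evidence for this effect is limited to one kinase, so all your hits may survive. Describe any losses as undetected under these conditions, since another assay might reveal weak activity. Whether the survivors matter for adhesion requires experiments in cells.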